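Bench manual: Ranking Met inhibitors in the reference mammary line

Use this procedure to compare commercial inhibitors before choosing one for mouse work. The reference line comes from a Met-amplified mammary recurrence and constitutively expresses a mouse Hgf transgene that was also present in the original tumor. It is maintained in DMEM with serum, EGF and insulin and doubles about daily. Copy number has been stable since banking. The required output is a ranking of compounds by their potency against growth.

Ligand shortage can stall Met-amplified cells and conceal drug sensitivity. These cells make their own HGF, so the standard procedure applies.

1. Plate in maintenance medium, because no extra ligand is needed.
2. Take a baseline count, then treat with vehicle or each dilution series for three days to let growth differences develop.
3. Calculate log2(final/baseline) and confirm about three vehicle doublings. Findings on HGF needs vary between laboratories, so check growth in every run.
4. Rank compounds by the concentration that halves doublings, which puts them on a common scale.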